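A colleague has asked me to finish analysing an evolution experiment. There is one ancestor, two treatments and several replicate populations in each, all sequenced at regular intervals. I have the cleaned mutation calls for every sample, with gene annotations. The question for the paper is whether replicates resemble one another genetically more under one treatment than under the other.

Before trusting shared genes over total genes, I need to know what mutations seen only once contribute. Private ones pad that Jaccard denominator, so the treatment with more can look less parallel. Frequency cutoffs let brief spikes through, and subtracting chance overlap leaves the padding. I'll therefore count each mutation's time points within its population, then build gene sets with and without the single sightings. I'll report both treatment gaps, permuting populations for each. If filtering closes the gap and removes more genes from the less similar treatment, those sightings probably caused it.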